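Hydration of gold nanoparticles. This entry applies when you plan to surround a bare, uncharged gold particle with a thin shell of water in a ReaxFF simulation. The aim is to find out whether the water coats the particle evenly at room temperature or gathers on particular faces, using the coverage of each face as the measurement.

1. Identify the charge scheme behind your water parameters. Those developed for ACKS2, when run with default EEM on flat Au(001), produce strongly positive gold and equally negative water within 100 ps. Whether a particle's other facets behave this way is unsettled, so do not presume that they are safe.
2. Begin with ACKS2 and matching parameters, since that combination leaves only about a fifteenth of the charge on Au(001). In LAMMPS, select `fix acks2/reaxff` and solve for the charges at every step.
3. Reserve enough computer time. ACKS2 is considerably slower than EEM, needing a few days per nanosecond for ten thousand atoms, depending on hardware.
4. After a 100 ps pilot, total the charges separately for the water, the surface gold and each deeper shell. The whole system remains neutral, so its sum cannot expose a transfer.
5. Divide the water's charge by its molecule count. Droplet guidelines give a rough scale, with a few thousandths of an electron being minor and several hundredths serious. Measure coverage only from setups with minor transfer.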